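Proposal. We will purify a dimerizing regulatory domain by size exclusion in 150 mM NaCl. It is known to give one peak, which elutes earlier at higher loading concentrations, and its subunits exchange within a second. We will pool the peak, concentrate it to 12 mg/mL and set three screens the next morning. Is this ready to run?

Review. A sample with two interchangeable forms will stand overnight, which invites the question of whether its composition will drift. That requires a conversion slow enough to be still under way during storage. With slowly exchanging proteins, a minor dimer can become dominant over several cold days, and separating it just before screening can decide whether crystals grow.

Here exchange takes less than a second, consistent with the single, shifting peak. The ratio adjusts as quickly as you concentrate the sample. Waiting will yield no additional dimer, and a second column could not isolate it. The plan is ready: pool the whole peak, concentrate it and set the screens in the morning.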